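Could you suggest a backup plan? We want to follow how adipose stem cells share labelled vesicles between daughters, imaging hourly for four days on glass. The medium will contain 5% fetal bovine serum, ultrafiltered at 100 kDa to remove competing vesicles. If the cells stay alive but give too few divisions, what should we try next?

Look first at the step that takes something out of their diet. Selecting by size cannot distinguish a nuisance from a nutrient, and cells generally need more support to divide than to survive. Along with competing vesicles, you'd be discarding most serum protein and much growth factor activity. You could then spend weeks adjusting illumination to cure a feeding problem.

Serum filtered at 100 kDa can hold back viable stem cells, sometimes even at 10%. Try PEG precipitation, which depletes particles about as well, saves roughly quadruple the protein and, on early evidence, maintains growth at 5%.

Combine 20 mL of serum with 5 mL of sterile 50% w/v PEG 6000. Refrigerate overnight, spin at 1,500 × g for 30 minutes, and use the sterile-filtered supernatant at 5%. Check division against 4% untreated serum, and include a PEG-only control, since its effect on vesicle uptake is unknown.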